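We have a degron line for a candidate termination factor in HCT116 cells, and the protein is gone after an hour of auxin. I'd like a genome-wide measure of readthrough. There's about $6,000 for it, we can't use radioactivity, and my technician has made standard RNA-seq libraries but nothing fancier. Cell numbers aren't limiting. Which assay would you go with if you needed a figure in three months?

I'd use TT-seq with chemical fragmentation (TTchem-seq). It captures newly made RNA, including unstable readthrough, and after a biotin pulldown your technician will be making ordinary stranded libraries.

1. Prepare three replicates each of vehicle and one hour of auxin. Add parental cells with and without auxin if quotes allow, to control for the drug itself.

2. Label one 10 or 15 cm dish per sample with 1 mM 4-thiouridine for 10 to 15 minutes, keeping auxin present. Lyse directly in TRIzol, staggering dishes so the pulses match.

3. Take 100 µg of RNA and add about 1% thiouracil-labeled yeast RNA to reveal global changes. Fragment with sodium hydroxide on ice, following the published timing closely.

4. Biotinylate with MTSEA-biotin, capture on streptavidin beads and elute with DTT.

5. Make stranded libraries without poly(A) selection or further fragmentation, and sequence about 50 million read pairs each.

6. For expressed genes without close downstream neighbors, divide signal 5 to 20 kb past the poly(A) site by gene body signal. A metagene, a plot of those ratios and two browser tracks make your figure.

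Expect roughly $4,000 to $5,000 for six to eight samples including reagents, depending on local prices. Allow three weeks for a pilot, three for samples and libraries, and six for sequencing and analysis. Book the sequencing now.

Include unlabeled cells in the pilot, which should yield almost nothing after pulldown. Also run qPCR downstream of a few well-expressed genes with and without auxin for an early look at the effect.

If enrichment isn't working by week four, switch to chromatin-associated RNA-seq. It needs only fractionation and rRNA depletion before library preparation and shows readthrough well, though it includes some older RNA. PRO-seq is better if you need polymerase positions at nucleotide resolution, but I wouldn't learn it on this deadline.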